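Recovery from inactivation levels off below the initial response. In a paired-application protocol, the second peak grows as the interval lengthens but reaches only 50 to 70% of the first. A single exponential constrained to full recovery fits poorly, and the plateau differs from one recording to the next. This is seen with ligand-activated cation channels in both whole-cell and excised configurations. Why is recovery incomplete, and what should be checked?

The likeliest explanation is that some channels enter a second, much longer-lived desensitized state, so the apparent plateau is really a recovery phase too slow for your intervals. Rundown is the main alternative and could explain the variation between recordings. Residual agonist comes next, followed by measurement drift.

The quickest test is to plot the first peak of every pair against recording time, then rest the preparation for five to ten minutes. If the response returns, recovery is simply slow. If it doesn't, compare with recordings left unstimulated for the same total time. Similar loss in those indicates rundown, while loss only after stimulation indicates very long-lived desensitization. If first peaks are stable, the channels must be recovering fully between sweeps, so extend your intervals out to that gap.

For slow desensitization, shorten the conditioning pulse, which should raise the plateau. Calcium entry promotes this behavior in many cation channels, so also try calcium-free external solution with 10 mM internal BAPTA, if the channel tolerates it. For rundown, add 2 to 4 mM MgATP and 0.3 mM GTP internally, start at a fixed time after break-in or excision, and fall back on perforated patch.

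Residual agonist can hold channels desensitized at concentrations too low to evoke visible current. Check exchange with an open-tip junction current, increase the wash flow, and move the agonist outlet away between pulses. Fast exchange won't exclude a hydrophobic agonist lingering in membrane or tubing, so try a more readily reversible one if available. In whole-cell recordings, also confirm that series resistance stays stable.

If calcium drives the inactivation and long washes fail, the inactivated state may bind it tightly enough to stay trapped at the roughly 1 nM left by EGTA. This appears to happen in human TRPM2, but is uncertain for other channels. On one inside-out patch, compare equal washes in EGTA and in 10 mM CDTA, which reaches picomolar calcium, leaving out magnesium and agonist. Extra recovery in CDTA supports trapping.

For the next run, randomize log-spaced intervals and leave at least five times the slowest time constant between pairs. Subtract any current remaining at the end of the first pulse from both peaks. Fit with a free plateau, adding a second exponential only if the long intervals define it, and report the unrecovered fraction with the longest interval tested.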